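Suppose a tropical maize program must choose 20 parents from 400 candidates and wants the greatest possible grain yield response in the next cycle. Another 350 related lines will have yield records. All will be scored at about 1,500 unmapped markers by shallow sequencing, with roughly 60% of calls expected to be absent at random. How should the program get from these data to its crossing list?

Expected response is i × r × σ, where i is selection intensity, r is the accuracy of predicted breeding values and σ is the additive genetic standard deviation. The candidates and the number selected fix i and σ, so the handling of gaps should be judged by r.

A gap arises when no read samples a site. Assuming Poisson sampling at mean depth d, its probability is exp(−d), or about 60% at half a read per site. Few markers will then be nearly complete, so strict filtering leaves very little. Keep those up to about 70% missing.

Ridge regression works through similarities between lines, calculated from products of centered genotypes. A mean-filled gap becomes zero. Assuming independent gaps, only 0.4 × 0.4, or 16%, of markers contribute to a given pair, against 64% when a fifth of calls are missing. Means therefore lose most under heavy missingness. The same gaps deprive an imputer of predictors, so its recovery of calls is worst where there is most room to improve on means.

This argument does not prove that imputation delivers the improvement. That part is known from experience: in tropical maize with weak linkage disequilibrium, random forest can predict yield about 30% more accurately despite a median masked-call R² near zero, though gains vary and can be small. Errors shared by relatives might carry relationship information, but that is only one possible explanation. Whatever proportional gain occurs in r passes into expected response.

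To obtain it, exclude phenotypes and initialize gaps with means. Taking markers from least to most missing, fit a 100-tree random forest regression to each one's observed calls from the others, and fill its gaps with the continuous tree average. Evaluate sum((new − old)²)/sum(new²) after each pass. Keep the previous matrix when this first rises, or stop at ten passes, allowing hours to days.

Then train ridge regression on the 350 recorded lines and cross the 20 best-predicted candidates, even if masked-call R² is poor.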